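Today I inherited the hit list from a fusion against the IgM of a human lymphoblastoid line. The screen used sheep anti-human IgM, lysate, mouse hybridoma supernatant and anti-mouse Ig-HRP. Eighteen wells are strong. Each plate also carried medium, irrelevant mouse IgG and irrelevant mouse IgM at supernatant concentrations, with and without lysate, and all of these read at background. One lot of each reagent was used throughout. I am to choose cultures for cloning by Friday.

Before trusting this format, I need to know whether the coat can hold mouse antibody by itself. Sera against human IgM sometimes recognize mouse μ chains even after adsorption on mouse Ig. When they do, a broad anti-mouse conjugate lights up wells merely for containing IgM, and it takes a detector blind to IgM to pick out the IgG binders.

The plate controls settle that question. Irrelevant mouse IgM went through the complete assay at a realistic concentration, on this very lot, and gave nothing. Medium and IgG alone could not have told me that. This coat is not capturing mouse IgM detectably, so I have no reason to order another detector or rebuild the screen.

I will take all eighteen forward, freeze backups, isotype them and clone by limiting dilution. Any IgM among them remains a candidate. Routine confirmation on purified human IgM and on cells with and without IgM will follow, since other lysate proteins can come down with the antigen.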